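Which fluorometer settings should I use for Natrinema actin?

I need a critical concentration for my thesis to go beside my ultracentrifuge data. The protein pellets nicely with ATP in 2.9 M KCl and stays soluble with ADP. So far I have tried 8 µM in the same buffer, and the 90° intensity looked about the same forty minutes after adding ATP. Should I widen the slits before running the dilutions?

Try a crowding agent first. Haloarchaeal actin can pellet yet scatter undetectably, and wider slits raise the background too. Compare your sample with and without 17.6% PEG 8000, which probably bundles filaments into stronger scatterers. That amount comes from one protein, so adjust it until ATP gives a clear signal, ADP stays low and no salt crystallizes. Incubate your dilutions for three hours at 37 °C, read at 315 nm, subtract PEG blanks and fit the breakpoint. Report it as apparent beside your PEG-free pelleting value, because crowding can shift it.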